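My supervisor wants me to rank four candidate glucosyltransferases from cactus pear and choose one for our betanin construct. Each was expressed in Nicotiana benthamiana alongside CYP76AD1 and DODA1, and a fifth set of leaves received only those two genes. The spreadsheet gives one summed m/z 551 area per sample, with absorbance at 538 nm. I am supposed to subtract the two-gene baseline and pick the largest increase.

That baseline is probably a different compound. Left to itself, this host should make mainly gomphrenin I, presumably by glucosylating betanidin at position 6. A good 5-O-glucosyltransferase would replace it with betanin, while a 6-O enzyme could win my ranking without making any. Neither m/z 551 nor 538 nm distinguishes them. Since the host's preference is not firmly established, I will rerun all five sets beside resolved gomphrenin I and betanin standards, assign retention times and confirm with separate spikes. Then I will rank on the betanin peak alone, per gram of leaf.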